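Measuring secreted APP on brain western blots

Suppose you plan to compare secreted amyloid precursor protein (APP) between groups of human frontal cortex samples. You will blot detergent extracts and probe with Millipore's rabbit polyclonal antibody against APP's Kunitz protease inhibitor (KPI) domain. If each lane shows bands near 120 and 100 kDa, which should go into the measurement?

Keep the bands apart. In these extracts, this antibody detects an unidentified protein near 100 kDa, and only the 120 kDa band aligns with the cleaved forms sAPPα and sAPPβ. A sum includes that unidentified protein.

1. Run one or two extracts on a 7.5% SDS gel at 30 μg per lane.
2. Probe with anti-KPI (1:500) and IBL mouse anti-sAPPα (1:100) in separate fluorescence channels. Probe adjacent lanes separately with IBL rabbit anti-sAPPβ (1:100).
3. Compare the KPI signal with each IBL antibody's upper band. Their lower bands come from APP695, a splice form without KPI.
4. Report the aligned signal as pooled KPI-containing APP (APP-KPI), and measure any unmatched band separately. Its effect on group comparisons is unsettled, so give both results if including it changes your conclusion.

Alignment does not prove secretion, because full-length APP can also carry KPI and runs close by. If anti-KPI is your only antibody, report each band on its own and leave "secreted" out of the description.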